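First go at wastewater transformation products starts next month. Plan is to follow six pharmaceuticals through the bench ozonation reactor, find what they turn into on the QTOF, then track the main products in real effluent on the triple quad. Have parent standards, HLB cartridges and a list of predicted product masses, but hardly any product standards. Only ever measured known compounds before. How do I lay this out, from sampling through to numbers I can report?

Work in three stages: discover products at high concentration, transfer them to the triple quad, then validate in effluent. Without product standards you can report trends and estimates, so order isotope-labelled parents now and save money for the few products that matter most.

Ozonate each drug separately at about 10 to 20 µM in phosphate buffer at pH 7 to 8, using ozone to drug molar ratios of 0, 0.5, 1, 2, 5 and 10. Avoid methanol stocks, which scavenge radicals, and include ozonated blanks. Adding tert-butanol to a parallel set isolates direct ozone reactions. Let the ozone decay or purge it, since reducing quenchers can alter some products. Then repeat in spiked effluent at about 0.5 to 1 g ozone per g dissolved organic carbon.

Inject directly on the QTOF in both polarities, diverting the salts to waste. Search your predicted masses within 5 ppm, but also look for unpredicted features that grow with dose and are absent from blanks. Collect MS/MS at about 10, 20 and 40 eV, compare with the parent's fragments, and assign Schymanski confidence levels. Suspect in-source fragments when peaks co-elute exactly.

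Use the reactor mixtures to optimise two transitions per product, keeping the same column and gradient. Freeze aliquots as your retention reference and batch QC.

For effluent, take triplicate samples or 24-hour composites before and after ozonation, with field blanks. Chill, filter, add labelled standards and extract 100 to 250 mL on HLB within 48 hours. Spike reactor mixture before and after extraction to measure recovery and matrix effects. Polar products often pass through HLB, so fall back on direct injection or mixed-mode cartridges.

Report concentrations, recoveries and quantification limits for compounds with standards. For the rest, require matching retention and ion ratios within 30%, and report area ratios to the internal standard or parent equivalents. Label these semi-quantitative, because response can differ tenfold or more, and don't build a mass balance on them.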